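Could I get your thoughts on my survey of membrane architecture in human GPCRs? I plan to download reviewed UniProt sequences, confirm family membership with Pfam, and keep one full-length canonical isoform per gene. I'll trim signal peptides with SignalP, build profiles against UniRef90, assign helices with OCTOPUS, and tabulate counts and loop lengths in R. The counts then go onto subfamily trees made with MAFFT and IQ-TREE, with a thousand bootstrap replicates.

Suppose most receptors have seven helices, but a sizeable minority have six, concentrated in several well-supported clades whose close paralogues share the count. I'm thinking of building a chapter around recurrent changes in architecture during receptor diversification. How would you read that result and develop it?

Let's follow a receptor through the pipeline and ask where it could lose a helix. Fragments and odd splice forms are unlikely culprits, since we start with reviewed, full-length canonical sequences. Pfam establishes membership, though a match doesn't guarantee a complete bundle.

SignalP can do more than remove signal peptides. Many GPCRs have none, and their first helix serves as a membrane anchor that can resemble one. If we trim there, OCTOPUS receives a protein that we have shortened to six helices ourselves.

OCTOPUS can also miss a helix that is present, though results differ between labs on how often such predictors miscount in GPCRs. Helix seven is often only weakly hydrophobic, carrying polar residues and a proline that are accommodated by packing against its neighbours. Close paralogues share that chemistry, and their UniRef90 profiles draw on largely the same sequences, so they would share the error. Either artefact would therefore cluster in clades, just as real change would. The bootstraps support the relationships without testing the counts.

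Now consider what a real loss requires. Removing one crossing puts the two termini on the same side of the membrane. Losing helix seven would leave the tail outside and dismantle part of the activation machinery, while an internal loss would invert part of the bundle. Repeated changes of that kind in working receptors are far less plausible than repeated miscalls.

I would read the six-helix clades as very probably prediction artefacts, and make one check before planning the chapter. We should align their untrimmed sequences to the nearest receptors with experimental structures, marking the SignalP cuts and all seven helices. If the missing helix lies in the trimmed piece or in an unusually long predicted loop or tail, we correct both the count and the loop lengths. Only a clade that actually lacks the segment would be worth developing as architectural change.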